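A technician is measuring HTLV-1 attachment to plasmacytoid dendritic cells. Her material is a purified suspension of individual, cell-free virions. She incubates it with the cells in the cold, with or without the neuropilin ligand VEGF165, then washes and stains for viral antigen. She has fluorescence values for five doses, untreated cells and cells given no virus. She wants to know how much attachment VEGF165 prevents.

Each fluorescence value arises from cellular background plus the virions that reached a receptor and stayed bound through washing. Within the assay's linear range, F = B + kN, where B is background, N is bound virus and k is signal per virion.

A soluble ligand lowers N by occupying sites that virions would otherwise use. That expectation can fail when virus is presented within an intact surface matrix, where it may be shielded and where a multivalent reagent such as heparin may promote adhesion. Here the virions are purified and dispersed, so there is no matrix and ordinary competition applies.

Subtracting the no-virus reading leaves kN. Dividing the treated value by the untreated value then cancels k, which gives:

Percent inhibition = 100 × [1 − (F treated − B) / (F untreated − B)].

She should calculate this at each dose within each donor and plot it against concentration, fitting a standard inhibition curve if the doses span the response. A dose-dependent fall in fluorescence can be read as reduced attachment of free virus.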